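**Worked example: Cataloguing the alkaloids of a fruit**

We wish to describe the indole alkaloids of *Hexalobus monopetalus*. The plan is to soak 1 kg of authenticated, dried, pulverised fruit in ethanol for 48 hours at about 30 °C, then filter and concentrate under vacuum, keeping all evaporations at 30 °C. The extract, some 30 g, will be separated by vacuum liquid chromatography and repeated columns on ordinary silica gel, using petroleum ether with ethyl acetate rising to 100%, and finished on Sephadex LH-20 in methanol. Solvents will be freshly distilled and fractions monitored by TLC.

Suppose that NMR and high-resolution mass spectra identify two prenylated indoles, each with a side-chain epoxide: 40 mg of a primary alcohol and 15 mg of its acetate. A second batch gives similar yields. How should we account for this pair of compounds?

An alcohol isolated beside its acetate raises the question of whether the eluent supplied the acetyl group. Ethyl acetate can acetylate primary alcohols by transesterification, and a second batch treated identically would reproduce such an artefact. Here, however, roughly a quarter of the recovered material would have had to react. That normally requires an effective acid or base catalyst, heat or very long contact. Ordinary silica is only weakly acidic, freshly distilled solvent carries little acetic acid, and nothing is heated above 30 °C. Acid strong enough for that conversion would also be expected to open the epoxides and damage the indoles. At most, traces of acetate should arise this way.

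The reverse possibility is that ethanol or methanol cleaves a natural acetate to give the alcohol. This would demand even greater conversion, and is slow in near-neutral solvent at these temperatures. Some enzymatic hydrolysis during drying could shift the proportions, but is unlikely to explain the whole pair. Plants commonly make both an alcohol and its acetate, using acetyl-CoA-dependent transferases.

Both compounds are therefore best reported as natural constituents of the dried fruit, related by prenylation, side-chain oxidation and enzymatic O-acetylation of the alcohol. The isolated yields are about 40 and 15 mg per kilogram, which are lower bounds given chromatographic losses. LC-MS of crude extract that has never met ethyl acetate would provide simple confirmation, and should show both.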